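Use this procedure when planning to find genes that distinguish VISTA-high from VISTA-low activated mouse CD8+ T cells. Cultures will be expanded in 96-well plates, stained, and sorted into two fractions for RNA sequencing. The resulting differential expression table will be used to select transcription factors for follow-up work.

1. Expand by adding wells at 3 × 10⁶ live cells/mL. Dense cells hold surface VISTA for 72 hours or more, but splitting below about this level removes it within 24, sending formerly positive cells into the low gate and confounding the gene list.
2. Include some old medium at every reseeding, because density possibly works through conditioning or oxygen depletion.
3. Restain a day after any feed or wash, in case fresh medium lowers expression.
4. Just before sorting, test an aliquot with a viability dye and isotype control. Commit only clearly positive cultures to sorting and sequencing.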